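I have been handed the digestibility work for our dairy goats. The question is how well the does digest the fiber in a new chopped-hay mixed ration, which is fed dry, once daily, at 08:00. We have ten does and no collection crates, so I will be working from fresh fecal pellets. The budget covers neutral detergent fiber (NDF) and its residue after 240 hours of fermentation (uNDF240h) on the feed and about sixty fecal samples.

The usual approach would be to collect during morning chores and trust repetition to average out the noise. But repeating one hour repeats that hour's bias. In cows on a similar routine, fecal uNDF240h tends to be lowest 0–4 hours after feeding and near its peak at 12 hours.

I will calculate NDF digestibility (%) as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)], all on a dry matter basis. Because the marker swings proportionally more than fecal NDF, morning pellets could make this ration look worse than it is.

For cows, I would sample at 8 hours, or average 12 and 24 hours. Here that means 16:00, or 20:00 plus 08:00. That guidance is thinly supported even in cattle, so I need the goats' own curve first.

I will sample four does every three hours for three days, pooling equal dry weights by doe and hour, which gives 32 analyses. If 16:00 tracks each doe's daily mean, I will use it for all ten. Otherwise, I will choose an hour that does.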